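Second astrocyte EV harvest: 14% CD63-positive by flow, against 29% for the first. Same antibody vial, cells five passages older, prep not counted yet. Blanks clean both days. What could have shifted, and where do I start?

Start by counting both preps, because my best bet is that you stained a different particle concentration. A richer harvest can leave CD63 understained, especially in a small volume, while a poorer one lets background make up more of the events. Clean blanks don't exclude either, especially if they were only buffer and antibody.

Meanwhile, compare dilution-corrected total and CD63-positive events per µL in the existing files. Similar positive counts with twice the total suggest extra CD63-negative material or incomplete staining. A dimmer positive population suggests limiting antibody, lower sensitivity or less CD63 per vesicle, though unchanged brightness doesn't prove complete staining.

That extra material is my second suspect. Cell death, serum carryover or a slightly different isolation can all add particles, so check your notes on viability, confluence, medium lot and conditioning time. Events that survive 0.1% Triton X-100 are probably not vesicles. Clearing at 300 × g and 2,000 × g followed by size exclusion should help.

Third is a real change in the cells. Five passages can matter, particularly for primary astrocytes, which may become senescent or reactive. Look for slower growth and enlarged, flattened cells. Instrument drift is less likely, but CD63 is often dim enough for a small shift to move many events across the gate, so compare the bead QC from both days.

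The most useful experiment is to stain both harvests side by side at matched particle numbers and volume, with CD9 or CD81 included, using your usual antibody amount and double it. Also stain a quarter as many vesicles at your usual volume and antibody amount, since a crowded stain can undercount CD63 alone and extra antibody may not fix it. This varies with antibody and vesicle source, so see whether your percentage rises. Run three twofold dilutions to check that event rates fall proportionally. If the gap closes at around 29% or above, it was input or staining. If the first harvest now reads low too, even at the lower input, suspect the antibody, instrument or storage. If only the second stays low, a fall in all markers suggests contaminating particles, while a fall in CD63 alone favours biology, provided fewer vesicles don't raise it.

Should the difference persist, or if none of the first harvest remains, thaw early-passage cells and harvest both ages in parallel before blaming passage.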